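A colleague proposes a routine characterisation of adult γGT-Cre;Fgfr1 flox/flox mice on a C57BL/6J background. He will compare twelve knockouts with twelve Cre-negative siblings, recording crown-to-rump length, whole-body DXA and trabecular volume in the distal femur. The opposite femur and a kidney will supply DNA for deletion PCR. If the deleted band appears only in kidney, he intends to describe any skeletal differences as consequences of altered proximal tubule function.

Most people would begin just as he does, with one long bone as the test for skeletal deletion. In this cross, that test comes back negative while spine gives an excision signal. Support for the signal is slight, but the animals are plainly small, usually curly-tailed, and in somewhat under half of cases have deformities including vertebral wedging and fusion. The cause has not been identified.

The main revision is therefore to examine the spine. He should amplify spinal DNA separately from kidney and femur in several Cre-positive flox/+ mice and Cre-negative controls. He should also check tails and radiograph the entire cohort, add Cre-only animals, and report how often each genotype is affected.

Femoral results belong apart from whole-body values, with mineral and hormone data beside them. Reduced femoral trabecular bone occurs in these knockouts and is also unexplained.

A positive or malformed spine makes length and DXA potentially confounded. An independent, spine-negative proximal tubule driver would be the first follow-up to try. Approve the measurements with these additions, but leave out the renal attribution for now.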